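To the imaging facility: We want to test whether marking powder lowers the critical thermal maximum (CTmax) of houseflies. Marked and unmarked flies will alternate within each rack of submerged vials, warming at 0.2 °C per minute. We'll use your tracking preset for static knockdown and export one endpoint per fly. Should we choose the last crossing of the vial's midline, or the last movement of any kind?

Reply: Uneven bath temperature would ordinarily be the first worry, but alternating the groups spreads it fairly. The choice turns on how easily each endpoint can be faked when settings are transferred between assays. If any signal above a cutoff counts, weak real signals get lost, yet one small disturbance after the true end replaces the answer. Which error dominates depends on the conditions. An endpoint requiring a large, specific event should be harder to counterfeit.

A bubble or flicker can register as movement while a fly lies still. Ten minutes after coma, that adds 2 °C. If it affects both groups at once, you could declare a harmful powder harmless.

Choose the midline crossing. With a static threshold, automated last movement can overestimate ramp CTmax, even though the same preset may score static knockdown much too early. False detections after coma probably outweigh missed twitches. Housefly crossings on ramps show no detectable difference between automated and manual scoring, and can reveal treatment effects that last movement misses.

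The evidence comes from a single rig, however, and bias must be established for each assay type. Please include a full ramp of dead flies so that we can estimate its noise. Hand-score a subset of both groups, counting a crossing when the body centre passes the line, with the software set to match. Report how many flies never cross, and test whether automated minus manual values differ from zero or between marked and unmarked flies.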